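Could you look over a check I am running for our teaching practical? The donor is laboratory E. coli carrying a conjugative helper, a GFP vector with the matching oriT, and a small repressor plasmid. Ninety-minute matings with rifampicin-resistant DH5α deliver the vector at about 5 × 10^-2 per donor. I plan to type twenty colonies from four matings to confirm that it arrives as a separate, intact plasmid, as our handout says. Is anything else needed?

Your plan is adequate, and you can keep DH5α as the only recipient.

The choice of strain becomes a worry when a marker crosses about once in ten million donors or less. Colonies may then owe their existence to unusual plasmid rearrangements, with different recipients revealing different ones. The remedy there is to share the typing among several lineages and retest each product's transfer from one host. Your vector crosses once per twenty donors, just as expected for direct mobilization through its oriT. Occasional rearrangements will contribute next to nothing to your plates.

Pick five colonies per mating, purify them, and test for GFP and all three replicons. Run uncut and digested plasmid from several beside the original vector. Some colonies will probably contain the helper too, which by itself does not imply fusion. Include each parent alone on the selective medium.

Experience with recipient effects is inconsistent across labs, so use that gel to confirm the expectation for your strains. If vector size and fragments match, the handout can stand.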